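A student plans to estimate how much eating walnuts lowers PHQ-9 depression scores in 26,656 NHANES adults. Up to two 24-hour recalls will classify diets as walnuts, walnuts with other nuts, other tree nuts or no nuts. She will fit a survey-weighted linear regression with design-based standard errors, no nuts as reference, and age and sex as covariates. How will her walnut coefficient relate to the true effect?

Her coefficient will probably overstate any benefit, and could be negative even if walnuts do nothing. Nut eaters tend to be wealthier, better educated, more active and less likely to smoke, all of which predict lower PHQ-9 scores. Depression can also change what people eat. These differences could easily match any plausible walnut effect, and adjusting for age and sex leaves them largely intact. Survey weights and a large sample improve representativeness and precision without removing confounding.

She should adjust for socioeconomic position, lifestyle, illness and overall diet, and compare walnut eaters directly with eaters of other tree nuts, who resemble them more closely. Any remaining difference should still be reported as an association.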